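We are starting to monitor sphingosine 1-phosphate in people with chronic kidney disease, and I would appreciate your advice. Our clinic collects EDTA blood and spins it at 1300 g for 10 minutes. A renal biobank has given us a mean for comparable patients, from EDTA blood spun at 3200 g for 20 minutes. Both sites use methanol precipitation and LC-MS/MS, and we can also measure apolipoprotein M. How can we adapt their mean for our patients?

The settings alone cannot tell you which site will read higher. It seems natural to expect less S1P after a harder spin, because platelets carry it. Yet in citrate plasma, at least 2000 g for 20 minutes can give slightly more than a moderate spin that clears platelets, possibly because crowded erythrocytes release it. Support for this is limited and varies by laboratory, so test it in your own EDTA samples, especially as kidney patients are often anemic.

Start with platelet counts on plasma from both protocols, as these matter most. EDTA plasma can retain over 100,000 platelets/µL at settings like yours, adding an uncertain amount of S1P. Process blood immediately at a fixed setting. If counts are high, transfer the plasma, spin it at 15,000 g for 10 minutes and recount before freezing.

Anticipate a large excess only in platelet-rich plasma. If both preparations prove platelet-poor, yours may come out somewhat lower. Only then is 0.9 a reasonable placeholder multiplier, and it remains a guess borrowed from citrate.

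Next, measure the real factor. Put fresh blood from each of several patients through both final protocols and take ln(clinic/biobank) for every pair. Find the mean and its confidence limits, exponentiate all three, and multiply the biobank mean by the resulting factor.

Align the assays too. Neither site should apply a citrate dilution correction to EDTA samples. Use deuterated S1P, which co-elutes and shares the analyte's ion suppression, and calibrate in fatty-acid-free albumin, because standards in neat methanol can read low. Exclude serum and clotted tubes, since clotting roughly doubles the concentration.

Finally, interpret apolipoprotein M cautiously. Its Spearman correlation with S1P is around 0.6 in health but can be near 0.2 in kidney disease, so a weak value need not indicate contamination. Hard spins barely affect that correlation, and only your paired concentrations will expose their bias.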